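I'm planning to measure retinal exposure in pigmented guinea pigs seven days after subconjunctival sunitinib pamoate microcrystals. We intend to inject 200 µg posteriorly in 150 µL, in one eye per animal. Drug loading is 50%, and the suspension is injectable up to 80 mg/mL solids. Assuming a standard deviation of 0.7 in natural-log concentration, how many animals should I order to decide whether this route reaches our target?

Before counting animals, notice that your dose occupies thirty times the volume it needs. Fluid distributes a slow-release solid across whatever tissue it opens up, including tissue that takes drug away, so extra coverage can cost more than it gains. Here the probable loss is to the conjunctiva's blood and lymph supply, possibly with backflow from the bleb. Replication would then give you a precise but needlessly low figure, and you might reject a workable route.

In rats and rabbits, these crystals can give severalfold higher retinal levels when the dose is packed into a few microlitres. For guinea pigs that is only a suspicion, so make your first order a test of it. Compare 5 µL with 150 µL, holding drug and excipient masses constant and verifying the expelled dose. For 80% power at two-sided 5% significance, each group needs about 1 + 16(s/ln R)² animals. With your s of 0.7 and a fold difference R of 3, that rounds up to eight. Order sixteen, and judge the route by the better group, which I expect to be 5 µL.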